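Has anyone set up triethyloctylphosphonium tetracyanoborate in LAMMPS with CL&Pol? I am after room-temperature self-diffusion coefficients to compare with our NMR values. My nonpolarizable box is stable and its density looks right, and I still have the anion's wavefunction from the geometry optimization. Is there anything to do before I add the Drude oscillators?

Give the anion atomic dipole moment corrected Hirshfeld (ADCH) charges, which Multiwfn calculates from your wavefunction. Average equivalent atoms, keep the sum at −1, and enter them before adding oscillators. Standard CHELPG charges can pass nonpolarizable checks, then cause anion aggregation and roughly four- to sevenfold slower diffusion under polarization.

Apply Lennard-Jones well-depth scaling solely between cations and anions. If you scale like-ion pairs too, expect low density and diffusion at least ten times too fast. Validation is limited, so check against both your density and your NMR values.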